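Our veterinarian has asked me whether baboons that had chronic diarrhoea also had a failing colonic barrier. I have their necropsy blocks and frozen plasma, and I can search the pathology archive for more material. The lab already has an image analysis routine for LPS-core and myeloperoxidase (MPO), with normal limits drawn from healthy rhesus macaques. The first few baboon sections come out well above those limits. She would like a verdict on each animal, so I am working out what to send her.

What does a healthy baboon look like in this assay? I do not know, and until I do, exceeding a rhesus limit tells me little. African green monkeys are the warning here. Healthy ones have more colonic LPS and MPO than healthy rhesus, reaching the levels of some with chronic SIV, while keeping an intact lining and nearly LPS-free peripheral nodes. What sits in the lamina propria depends on uptake, retention and resident cells too.

That observation rests on limited material, and I cannot assume baboons resemble either species. I will have to check.

First, and above all, I need archived baboons without gut disease, matched as closely as possible for age, sex and diet. They will define normal for each tissue. I will stain them alongside the cases, with chronically SIV-infected rhesus sections as a positive control.

Next I will score LPS and MPO as 100 × positive area / tissue area, taking the mean of about ten fields at 200× for each animal. A case counts as raised only if it stands out from the scatter among healthy baboons.

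Then I need to see whether the epithelium is actually broken. I will stain claudin-3, stitch three or four stretches at 100×, and work out 100 × damaged length / total length.

I will add polyclonal anti-E. coli on the colon and run both microbial stains on axillary nodes to look for spread. Finally, I will compare plasma LPS, soluble CD14 and intestinal fatty acid-binding protein with earlier samples from the same animals where available.

I will report barrier failure where staining above the baboon baseline coincides with breaks and positive nodes. Strong staining within that baseline, with continuous epithelium and clean nodes, I will report as local containment. Mixed findings will go down as unresolved.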